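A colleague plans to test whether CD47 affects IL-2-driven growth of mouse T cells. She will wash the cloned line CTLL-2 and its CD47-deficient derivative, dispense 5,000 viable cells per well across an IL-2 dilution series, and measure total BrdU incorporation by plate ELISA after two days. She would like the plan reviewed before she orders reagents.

The point to consider in a CD47 comparison with a whole-well readout is whether both sets of wells contain the same kind of cell. They can differ when T cells are negatively selected from spleen. Immature NK cells escape the pan-T cocktail, uninfected knockout mice supply more of them, and they can proliferate in IL-2. Such material needs T and NK staining, seeding by T-cell number and a gated measurement.

Her material is a cloned T-cell line and a derivative of that line, so splenic NK cells have no route into the plate. Matching viable counts already matches T-cell numbers, and all the incorporated BrdU belongs to T cells. An NK panel or a sort would add nothing.

The ordinary precautions apply. She should wash out maintenance IL-2 equally from both lines, include wells without IL-2 and wells without BrdU, and repeat the titration with independent cultures. The plan is sound, and she should order the reagents and run it at 5,000 cells per well.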